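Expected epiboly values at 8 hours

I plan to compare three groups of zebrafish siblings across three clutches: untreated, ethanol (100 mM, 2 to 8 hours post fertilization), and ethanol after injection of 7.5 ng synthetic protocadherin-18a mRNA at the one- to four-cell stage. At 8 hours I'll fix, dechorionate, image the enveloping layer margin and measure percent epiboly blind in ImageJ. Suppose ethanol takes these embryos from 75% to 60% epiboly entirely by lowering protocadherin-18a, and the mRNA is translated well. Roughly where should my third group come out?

Let's follow the mRNA from the needle. We put in 7.5 ng, whereas rescue injections typically use tens to hundreds of picograms. That is roughly on the scale of the embryo's entire mRNA pool, and amounts to a few billion copies of one transcript. Some leaks out, stays in the yolk or decays, and later injections distribute unevenly. Could those losses bring us to a replacement dose? Even losing 90% leaves 750 pg, so probably not.

Next it reaches the ribosomes, and we have stipulated good translation. It competes with endogenous messages, and nanogram loads of synthetic RNA often delay or deform embryos regardless of what they encode. The protein then reaches cell surfaces early, in excess, and in cells that normally make little. Epiboly requires cells to make and release contacts, so too much of an adhesion regulator can impair movement just as too little can. Even if ethanol acts entirely through this protein, we have probably overshot the useful range.

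Finally we fix and measure. The worst embryos may lyse or break during dechorionation and never reach ImageJ, flattering the mean. We also score the enveloping layer, which can advance while deep cells lag.

So we should not expect a return to 75%. My rough expectation is around 60% or lower, with wide scatter and abnormal or dead embryos, although the exact value needs a test. Let's first check whether 7.5 ng is a units error, then titrate about 25 to 300 pg with and without ethanol, alongside equal doses of control mRNA, counting all losses. A well-tolerated dose could approach 75% under your assumption.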